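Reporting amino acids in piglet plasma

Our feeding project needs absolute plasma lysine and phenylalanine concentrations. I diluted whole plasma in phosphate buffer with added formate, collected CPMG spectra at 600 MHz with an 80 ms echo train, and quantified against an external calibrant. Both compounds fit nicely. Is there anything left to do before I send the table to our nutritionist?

Whole plasma still contains albumin, and both of your amino acids bind to protein. CPMG hides the bound signal, so lysine can read up to half low and phenylalanine up to a third low, however good the calibrant. Rapid binding and release also widens their lines, which lets you estimate what is missing.

Record well-shimmed, protein-free standards with the same buffer, temperature and apodization. For each piglet, deconvolve the multiplets and measure one line per amino acid at half height. Subtract that line's width in the standard. Then remove the shimming contribution by subtracting the formate difference, sample minus standard. With the remainder in Hz, multiply the concentration by 1 + 0.567 × remainder. An extra 1.0 Hz takes 120 µM lysine to about 188 µM.

Fit carefully, and apply no further T₂ adjustment. This empirical slope should not be assumed exact for pigs, so compare a few methanol-extracted aliquots before sending the table, and label the values as linewidth-corrected estimates.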